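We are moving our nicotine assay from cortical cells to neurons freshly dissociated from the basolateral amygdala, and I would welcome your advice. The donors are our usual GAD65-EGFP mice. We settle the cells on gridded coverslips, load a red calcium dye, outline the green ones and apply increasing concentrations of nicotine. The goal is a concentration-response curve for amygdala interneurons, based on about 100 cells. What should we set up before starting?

Set up a way to identify each imaged cell. This reporter loses its cortical selectivity in the basolateral amygdala, where perhaps a third of green cells are principal neurons, so your curve could blend two populations.

That figure is tentative. Stain sections from several donors for CaMKII and interneuron markers, and find what fraction of green cells are CaMKII-positive. Meanwhile, plan on imaging about 150 cells.

Dissociation can change the mixture, so fix every coverslip afterward, stain for CaMKII and GABA, and relocate cells using the grid. Fit confirmed interneurons alone, listing principal and unresolved cells separately.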